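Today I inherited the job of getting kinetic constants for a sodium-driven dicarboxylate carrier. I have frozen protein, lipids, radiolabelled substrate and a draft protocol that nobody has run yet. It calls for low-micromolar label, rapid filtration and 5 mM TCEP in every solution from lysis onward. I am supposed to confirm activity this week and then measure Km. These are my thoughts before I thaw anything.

Most people would run the protocol as written, then vary lipids and protein loading if the counts were poor. None of that would help me if the buffer itself blocks transport. My substrate binds through two carboxylates, and TCEP has three. I am tempted to dismiss it as oversized, but its arms flex and the whole molecule need not fit. I should tell the group now that this recipe could give background-level uptake from active protein.

So my first change is to drop the reductant or, if the protein needs one, switch to β-mercaptoethanol. My fallback is TCEP capped at 0.5 mM. That ceiling comes from a single transporter, so I must verify it.

I will also go through the solutions for anything else with two or more acidic groups, remembering what the frozen stock brings along. Each stays a presumed inhibitor until I have titrated it against no-additive and no-protein samples with identical sodium, potassium and pH. I want a level that costs no initial rate. TCEP hydrochloride is acidic, so I will check the finished mixtures with the meter.

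If TCEP does inhibit, equimolar β-mercaptoethanol will help me separate reduction from binding, as would an active cysteine-free variant. Competition predicts a remaining fraction of (Km + S)/(Km(1 + I/Ki) + S), for substrate S, additive I and inhibition constant Ki. Raising S should therefore rescue uptake, and I will not write "competitive" unless it does.

For binding evidence, I will run thermal shifts with 10 mM neutralised TCEP, a known substrate as reference, and about 50 mM sodium, avoiding salt extremes that flatten shifts. CPM reads high with TCEP, so I need protein-free blanks and perhaps 8 µg protein per 50 µl. A much weaker shift in a folded binding-site mutant would implicate the substrate pocket. I cannot get affinities from those melts, and Km can wait until I trust the buffer.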